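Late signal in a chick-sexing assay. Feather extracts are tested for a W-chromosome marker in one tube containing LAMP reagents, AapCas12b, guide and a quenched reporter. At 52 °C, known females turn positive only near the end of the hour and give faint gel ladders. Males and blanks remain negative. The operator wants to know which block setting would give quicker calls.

Try warmer settings. Cooling below LAMP's normal range helps when the tube contains a nuclease of only moderate heat tolerance, such as SfaTnpB. AapCas12b is thermophilic and works at around 60 °C, so the ordinary reading applies: amplification is probably sluggish at 52 °C.

Run the complete reaction from 56 to 64 °C in two-degree increments with female DNA, male DNA and blanks. Select the setting with the earliest reproducible reporter signal in females alone, then verify it on dilute feather extracts before shortening the incubation.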